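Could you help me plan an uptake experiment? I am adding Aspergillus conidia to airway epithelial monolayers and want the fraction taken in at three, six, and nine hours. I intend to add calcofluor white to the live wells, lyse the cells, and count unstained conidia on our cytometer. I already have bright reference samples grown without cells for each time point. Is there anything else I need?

Measure uptake by position in confocal z-stacks. Conidia cultured with epithelium can stain faintly while still outside, so even your time-matched references could greatly inflate uptake.

Prelabel all conidia, fix at each time point, and outline host membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Image the full cell depth and use orthogonal views to count only completely enclosed conidia as internal. Report 100 × internal / (internal + surface-bound). The staining error may vary between systems, so use flow only if it gives separate populations and matches parallel stacks.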